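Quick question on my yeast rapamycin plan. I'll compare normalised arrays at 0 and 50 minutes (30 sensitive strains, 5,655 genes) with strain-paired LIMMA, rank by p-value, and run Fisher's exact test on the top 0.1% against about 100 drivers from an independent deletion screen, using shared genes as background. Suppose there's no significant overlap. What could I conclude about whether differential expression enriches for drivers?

Let's start with what Fisher's test actually receives. The top 0.1% of 5,655 genes is about six genes. With 100 drivers, roughly 1.8% of the background, we expect 0.1 drivers among those six by chance. One hit gives a one-sided p of about 0.10, so we need two for significance.

Now we can draw two worlds. With no enrichment, we usually see zero hits. With a substantial fivefold enrichment, we expect about half a hit and still miss significance roughly 90% of the time. Even tenfold enrichment is missed about 70% of the time. The cutoff therefore all but decides the outcome, and having 30 strains sharpens the ranking without enlarging the list.

We should also ask what puts a gene in those six places. Its p-value rewards a large, consistent transcript change, and rapamycin shifts whole ribosome biogenesis and nutrient response programmes. Our six would be a tiny sample of many strong responders, while drivers controlled by phosphorylation might not move at all. Weak enrichment is thus biologically plausible, but this test cannot distinguish it from strong enrichment.

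So we could conclude almost nothing, beyond finding no detectable excess among the six top genes. Before looking at overlaps, we should specify a rank-based test comparing drivers with non-drivers across all genes measured in both experiments. For a simple companion, the top 10% gives about 566 genes and ten expected drivers, with reasonable power for twofold enrichment. We then report the odds ratio and its confidence interval.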